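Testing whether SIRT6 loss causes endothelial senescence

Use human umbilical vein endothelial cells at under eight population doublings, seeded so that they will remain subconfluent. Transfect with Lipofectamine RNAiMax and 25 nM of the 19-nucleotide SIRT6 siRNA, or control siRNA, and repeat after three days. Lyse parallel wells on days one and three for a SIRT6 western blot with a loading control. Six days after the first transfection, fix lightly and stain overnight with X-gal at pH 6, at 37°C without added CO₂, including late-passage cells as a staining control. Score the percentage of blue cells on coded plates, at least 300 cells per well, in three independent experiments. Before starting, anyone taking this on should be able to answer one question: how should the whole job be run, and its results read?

Imagine the blot shows knockdown, the late-passage cells stain, and your conclusion is still wrong. The step those controls cannot see is the siRNA silencing other transcripts through its seed sequence, which the control siRNA does not share. That is credible at 25 nM, although it would have to cause substantial arrest by itself. SIRT6 supports telomere maintenance and DNA repair, so an on-target effect is the likelier explanation. A second, non-overlapping siRNA is an inexpensive way to secure the attribution.

Blue staining can also reflect crowding or transfection stress. Your cultures remain subconfluent and both arms receive the same lipid, so neither should create a large difference. Crowding would mostly affect the faster-growing controls and shrink the gap.

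Run the schedule as planned, adding that second sequence and a parallel day-six EdU well. Judge knockdown mainly on day three, since protein may linger on day one, and stain all arms together. I would expect more enlarged blue cells after SIRT6 depletion than with control siRNA. If both sequences produce that and EdU incorporation falls, conclude that SIRT6 loss promotes senescence in these cells. No rise despite good knockdown would mean only that partial depletion for six days was insufficient.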